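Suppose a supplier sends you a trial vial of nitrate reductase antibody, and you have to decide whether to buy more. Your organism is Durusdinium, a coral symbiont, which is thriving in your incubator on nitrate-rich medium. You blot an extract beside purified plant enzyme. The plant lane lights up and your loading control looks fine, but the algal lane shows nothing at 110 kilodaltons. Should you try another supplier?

You can't tell yet. Symbionts can grow happily on abundant nitrate with too little enzyme to detect, so give the antibody something to find. Withhold nitrogen for four days, then supply 500 micromolar nitrate in the light, without ammonium. Collect cells three and six hours later and extract promptly. It is the return of nitrate after hunger that makes this protein pile up. Those timings come from related genera, so pilot them in yours. Judge the antibody on those cells, and never take the original blank to mean they weren't using nitrate.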